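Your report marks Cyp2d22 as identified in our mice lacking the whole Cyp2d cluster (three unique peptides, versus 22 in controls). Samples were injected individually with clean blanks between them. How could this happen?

Most likely those three peptides are background, which can pass a two-peptide rule in large families like the P450s. "Unique" only means unique within the searched database, so they could be false matches or modified or variant peptides from another protein, which blanks cannot catch. If match between runs was enabled, they may simply be identifications transferred from controls.

Check first whether each has its own MS/MS spectrum in the knockouts, and reprocess without matching if not. Then compare unique-peptide coverage and each peptide's abundance with controls. Real protein gives signal along its length, so patchy coverage with trace signal means probable absence. Also compare fragments and retention times, and search the sequences against other mouse P450s, treating leucine and isoleucine as equivalent.

If they are genuine and also the strongest control peptides, suspect a little wild-type contamination during preparation, which injection blanks cannot reveal. Re-extract knockout tissue separately and run targeted PRM. Should the signal persist, check genotypes and deletion boundaries. Meanwhile, don't treat this entry as evidence of expression.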